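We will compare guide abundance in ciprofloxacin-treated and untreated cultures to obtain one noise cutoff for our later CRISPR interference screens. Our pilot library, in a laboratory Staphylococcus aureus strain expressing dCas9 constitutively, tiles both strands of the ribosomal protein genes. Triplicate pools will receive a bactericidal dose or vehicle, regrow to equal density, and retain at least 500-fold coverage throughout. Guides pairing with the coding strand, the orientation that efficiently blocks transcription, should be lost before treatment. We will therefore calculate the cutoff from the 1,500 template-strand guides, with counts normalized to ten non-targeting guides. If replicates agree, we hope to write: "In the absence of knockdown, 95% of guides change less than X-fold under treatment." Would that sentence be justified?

The sentence requires both a reliable measurement of guide changes and a set of guides that cause no knockdown.

The design largely addresses measurement. Maintaining 500-fold coverage throughout limits random losses during killing, triplicates reveal variation between cultures, and 1,500 guides are ample for estimating a 95th percentile. Normalizing to only ten guides could shift all the fold changes by a common amount, but would not alter their spread on a log scale.

The absence of knockdown, however, is inferred solely from orientation. Guides pairing with the coding strand do block elongation efficiently, but those pairing with the template strand are less effective rather than reliably inactive. They can give partial repression, and near a promoter either orientation can obstruct initiation.

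Residual repression would matter little if the targets were insensitive to dosage or irrelevant to the treatment. Ribosomal protein genes are neither. Modest reductions can limit translation and slow growth, and slower-growing cells are generally killed less readily by ciprofloxacin. A weak guide could therefore remain in the pool under constitutive dCas9 and then become enriched through better survival, or depleted through poorer recovery. Loss of the strong guides before treatment does not remove these intermediate cases.

The vehicle comparison might appear to cancel such growth effects, but it cannot cancel a difference in killing that occurs only with the drug. Nor does equal final density mean equal growth, since the treated survivors need more doublings to reach it. Replicate agreement offers no protection, because real knockdown effects would also reproduce.

The resulting X could thus include biological responses, probably inflating the cutoff and hiding modest hits in later screens. The size of that inflation is unknown, and ten non-targeting guides are too few to define the tails of a true null distribution for comparison. Keeping only template-strand guides that grow normally would reduce the risk, but would still not establish an absence of knockdown.

The sentence would therefore not be justified, even with concordant replicates. Several hundred non-targeting guides should be added to the pilot and carried through the same treatment, with both the normalization and the cutoff calculated from them. The supported statement would then be: "Under these conditions, 95% of non-targeting guides change less than X-fold under treatment."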